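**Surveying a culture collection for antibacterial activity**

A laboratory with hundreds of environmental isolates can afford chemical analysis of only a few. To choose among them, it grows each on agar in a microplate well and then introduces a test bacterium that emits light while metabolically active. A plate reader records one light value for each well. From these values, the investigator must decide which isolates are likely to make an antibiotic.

The most consequential choice is the medium that carries the test bacterium. An agar overlay fixes cells in place, and those at the wall may escape an antibiotic that diffuses poorly. Their luminous rim enters the total, making a potent producer look inactive. Broth is therefore preferred, even though it may give only about a tenth as much light. The benefit varies with the reporter and has not been widely validated, so it should be checked with known producers and nonproducers.

After seven days of isolate growth, dilute an exponential reporter culture to 5 × 10^7 CFU/mL and then a hundredfold into nutrient broth. Dispense 100 µL per well, keep the plates humid at 30°C, and measure after 24 to 48 hours.

Because nonproducers can raise or lower the light unpredictably, percentage inhibition is misleading. A hit must fall to instrument background, defined as no more than four standard deviations above the mean of reporter-free wells. Relaxing this limit mostly admits fast-growing competitors. Hits still require independent confirmation, as strong acidification can also extinguish the signal.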